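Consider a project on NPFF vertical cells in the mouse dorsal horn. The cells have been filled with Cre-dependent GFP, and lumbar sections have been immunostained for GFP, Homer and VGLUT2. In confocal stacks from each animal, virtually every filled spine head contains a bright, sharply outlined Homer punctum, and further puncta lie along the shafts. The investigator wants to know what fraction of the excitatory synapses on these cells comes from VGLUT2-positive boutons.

Count the Homer puncta in the existing stacks. With the VGLUT2 channel hidden, mark puncta inside filled spines and shafts, sampling across the dendritic tree in several sections per mouse. Then reveal VGLUT2 and divide the number of marked puncta apposed to a positive bouton by the total marked. If you sample only one band of the dorsal horn, report the fraction for that band.

This approach depends on the cell type. On dorsal horn GRPR neurons, many excitatory synapses have barely detectable Homer, although neighbouring synapses stain well and Homer1 mRNA is not reduced. Their spines often look empty, and counting their synapses calls for Cre-dependent viral PSD95-tagRFP alongside the fill.

The deciding observation here is that virtually every spine on the filled cells has its own clear punctum. That is evidence from the very neurons being measured, and it agrees with what is reported for NPFF vertical cells. Homer therefore provides a reasonable denominator, and no further vector is needed.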